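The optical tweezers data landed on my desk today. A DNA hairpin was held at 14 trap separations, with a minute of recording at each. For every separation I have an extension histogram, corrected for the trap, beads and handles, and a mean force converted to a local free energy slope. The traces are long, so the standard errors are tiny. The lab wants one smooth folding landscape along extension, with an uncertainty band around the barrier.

The gap between measurements like these and a smooth model contains more than sampling error. It also holds numerical error from the corrections, unmodeled correlations and whatever shape the model cannot describe. Longer recordings will not remove that mismatch. If I gave a Gaussian process those tiny errors as its noise, it could shorten its length scale to chase every discrepancy, and I might mistake ripples for folding intermediates.

So I will learn the noise too. I build the joint value and slope covariance K from a squared exponential kernel and set C = K + blockdiag(σf²I, σd²I). All histogram free energies share σf, and all slopes share σd. After marginalizing each separation's offset, I sample both noises, the length scale and the amplitude, using the leave-one-out score plus broad priors on their logarithms. Then I average the profiles, including their spread in the band.

I expect noise above the standard errors. Support for this approach is thin and comes from simulation, so I will check that the length scale is not far below the spacing between histograms, and that dropping traces widens the band.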